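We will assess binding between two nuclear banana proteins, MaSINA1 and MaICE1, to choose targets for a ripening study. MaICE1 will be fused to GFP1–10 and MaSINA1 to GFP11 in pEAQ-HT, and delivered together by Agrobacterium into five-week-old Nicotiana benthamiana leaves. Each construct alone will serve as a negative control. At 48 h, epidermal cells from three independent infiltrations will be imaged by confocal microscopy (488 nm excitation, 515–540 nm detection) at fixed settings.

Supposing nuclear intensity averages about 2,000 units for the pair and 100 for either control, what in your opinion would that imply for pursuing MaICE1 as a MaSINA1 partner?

The meaning of a twentyfold increase depends on what the two GFP fragments would do without any help from their fusion partners. GFP1–10 and GFP11 were engineered to assemble spontaneously. The short GFP11 strand inserts into the incomplete barrel, the chromophore matures, and the product is effectively irreversible. This is why the pair is used to label proteins and to report whether they reach a particular compartment.

For self-assembly to undermine the conclusion, it would have to supply most of the 1,900 units above background. That is entirely plausible here. Both proteins are nuclear, so the fragments are concentrated in the same small space, pEAQ-HT drives very strong expression, and 48 hours allows stable fluorescent product to accumulate. Binding between MaSINA1 and MaICE1 might accelerate assembly, but two unrelated nuclear proteins with accessible tags would also be expected to give bright nuclei.

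The controls cannot separate these possibilities. Neither fragment is appreciably fluorescent alone, so 100 units essentially measures autofluorescence and detector background. The relevant baseline is the signal from both fragments attached to nuclear proteins that do not bind, and it could readily be as high as the test signal.

The result would therefore show that both fusions are expressed and can meet, with the product accumulating in the nucleus. It would neither strengthen nor appreciably weaken the case for MaICE1 as a binding partner, and should not be used to rank it for the ripening study. That decision needs an assay that depends on binding, such as co-immunoprecipitation, FRET-FLIM, split luciferase or tripartite split GFP, with an unrelated nuclear protein expressed at a comparable level as the negative control. Because MaSINA1 is a ubiquitin ligase that could degrade its partner, a RING-inactive version would be useful in that test.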